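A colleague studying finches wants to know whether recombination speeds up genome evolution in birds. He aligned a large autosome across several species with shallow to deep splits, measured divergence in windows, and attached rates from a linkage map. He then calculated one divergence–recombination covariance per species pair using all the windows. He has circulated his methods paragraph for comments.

The analysis needs a separate interior estimate. Highly recombining, rapidly diverging tips can produce a positive, rising covariance even when the interior's is negative and falling.

He should plot divergence by position. If the tips curl upward with deeper splits, he should recalculate using the middle half, vary that boundary, and report both versions against split time. Increasingly negative interior values would indicate slower substitution where recombination is higher, consistent with purifying selection. Evidence across labs is inconsistent, so he must check each finch chromosome for the reversal.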